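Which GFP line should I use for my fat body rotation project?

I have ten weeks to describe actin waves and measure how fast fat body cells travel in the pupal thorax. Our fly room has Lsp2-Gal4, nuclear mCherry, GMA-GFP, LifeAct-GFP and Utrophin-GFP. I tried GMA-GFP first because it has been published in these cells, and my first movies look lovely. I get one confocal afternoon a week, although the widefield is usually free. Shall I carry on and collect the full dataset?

Switch to LifeAct-GFP before you collect it. Under Lsp2-Gal4, GMA-GFP changes the speed of these cells, apparently lowering it, for reasons nobody yet knows. It lacks the warning signs of Utrophin-GFP, which slows cells while producing thick bundles, internal rings and an unusually stable mesh. Your lovely movies and the published precedent therefore cannot vouch for your speeds. LifeAct-GFP, despite causing trouble in other tissues, does not significantly change speed here.

Then find out how much bias remains in your hands. Most of this can be done on the widefield.

1. Set up two crosses with Lsp2-Gal4, one giving nuclear mCherry alone and one giving nuclear mCherry plus LifeAct-GFP. The red nuclei let you follow cells without labelling actin.
2. Stage about 20 pupae per genotype to roughly 16 hours after puparium formation, and film for three hours at low magnification.
3. Use the thorax and 90-second frames for both groups. Expect around 3 µm/min. Abdominal cells are slower, and five-minute frames also give lower values.
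4. Track the nuclei automatically in Z projections, keep tracks lasting 90 minutes or more, and fix wrong links by hand.
5. Divide each path length by its duration and average within each pupa.
6. Divide the LifeAct mean by the control mean and subtract one. Get a confidence interval by resampling whole pupae. Real knockdown effects can be only about 15%, so a bias approaching that size matters.
7. On your confocal afternoon, image horizontally moving cells every 30 seconds for 20 minutes. Look for about two waves per cell, peaking at the rear, and a shifting mesh over only part of the cortex.

Go ahead when both the dynamics and the bias are acceptable. The ranking may partly reflect expression from particular transgenes, and a nonsignificant difference does not prove zero effect. If time allows only one genotype, use LifeAct-GFP and state that the speeds belong to reporter-expressing cells.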